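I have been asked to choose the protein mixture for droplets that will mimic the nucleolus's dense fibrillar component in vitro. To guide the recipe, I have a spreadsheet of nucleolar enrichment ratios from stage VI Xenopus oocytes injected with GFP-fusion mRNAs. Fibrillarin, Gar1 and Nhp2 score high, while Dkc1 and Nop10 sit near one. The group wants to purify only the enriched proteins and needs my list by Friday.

Each ratio came from fresh protein trying to enter a nucleolus that was already complete. A high value means that newcomers found room. A low value could mean that the protein does not belong, or that native copies hold its sites and hardly ever leave.

That matters for my recipe. Dkc1 and Nop10 are core members of the same complex as Gar1 and Nhp2. Following the spreadsheet would leave out the catalytic subunit and the platform those two bind. I will keep both on Friday's list, and I will not convert any of these ratios into mixing proportions.

To check, I will put the existing mRNAs into two-cell embryos, where complexes are continually made as cells divide. I will try 100–500 pg, keep the lowest clearly visible dose, and include Gar1. A day later, after gastrulation, I will recalculate background-subtracted nucleolar over nucleoplasmic intensity.

I expect Dkc1 to accumulate there. Nop10 remains an open question until I see the embryos, and I will describe slow exchange only as the likely explanation.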